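Dear colleague,

A strip of lead acetate paper hangs above a culture of cattle bacteria, and turns black if they make hydrogen sulfide. The standard reading is on day three. Slow producers may not darken it until day five, so a punctual technician assigns them to the non-producing type.

Mouse researchers can be caught too. In certain mutants with deficient uterine glands and weak progesterone responses, supplying the implantation signal on the normal day achieves nothing. The uterus becomes ready about a day late, and treatment then can succeed. In each case, a calendar made for typical subjects turns "not yet" into "never". That brings me to your plan.

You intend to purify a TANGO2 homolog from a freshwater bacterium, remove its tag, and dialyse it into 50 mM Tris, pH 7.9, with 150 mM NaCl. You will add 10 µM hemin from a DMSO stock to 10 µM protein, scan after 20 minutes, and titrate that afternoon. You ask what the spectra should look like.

You are allowing a newcomer only the time that well-known performers need. Your scan is the day-three strip, and your protein may be the slow strain or the unready uterus. I would expect little beyond free hemin's spectrum, even if the protein can bind. A quick titration would share the fault and seem to confirm the negative.

My expectation rests mainly on one bacterial homolog, whose Soret peak can take more than four hours to show with ferric hemin, and is noisy even then. You also have an option that those stories wouldn't suggest: dithiothreitol brings the peak forward and increases it. Whether it acts on the iron or the protein is unresolved.

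Please postpone the titration. Set up twin reactions, one with 5 mM fresh dithiothreitol, and give each its own hemin-only and protein-only controls. Keep them all dark at 20 °C, scanning at once, at half an hour and hourly for six hours. Subtract the controls, watch near 412 nm, and let the plateau in the better condition set your titration's incubation time.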